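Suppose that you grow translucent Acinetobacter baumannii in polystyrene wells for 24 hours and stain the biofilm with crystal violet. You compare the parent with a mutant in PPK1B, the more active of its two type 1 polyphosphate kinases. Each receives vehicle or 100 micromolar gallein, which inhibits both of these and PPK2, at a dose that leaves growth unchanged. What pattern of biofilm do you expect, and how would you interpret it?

Model answer. Less stain might simply mean fewer cells, but this dose does not slow growth. More telling is that the mutation removes one enzyme while the drug reaches several. When an enzyme has relatives in the same cell, the main producer need not be the one controlling a phenotype, so a knockout can badly underestimate an inhibitor.

Since this mutant still has PPK1A, I would tentatively expect normal biofilm with vehicle, and less with gallein in both strains. That could be misread as showing that PPK1 is irrelevant and gallein acts elsewhere.

In fact, PPK1B loss can deplete polyphosphate and spare biofilm, while PPK1A loss can do the reverse, for unknown reasons. Other laboratories' findings are mixed, so I would test this by adding a PPK1A mutant, matched for phase and passage, and measuring polyphosphate separately. If PPK1A is the relevant target, its mutant should resemble the treated parent and fall no further with gallein. I would check that this is above the assay's floor, then confirm by complementation.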